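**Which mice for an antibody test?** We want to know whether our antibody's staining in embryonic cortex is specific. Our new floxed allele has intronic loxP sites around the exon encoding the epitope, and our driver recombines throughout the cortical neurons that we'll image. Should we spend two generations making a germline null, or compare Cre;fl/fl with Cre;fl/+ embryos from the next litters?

**Best answer:** Your two genotypes differ in engineered DNA throughout the body, as well as in cortical deletion. When a tool has effects of its own, they get booked to the intended manipulation. A floxed allele can be almost null without Cre, despite intronic sites, cassette removal and unremarkable qPCR, so this comparison alone couldn't locate a gene's function.

That only misleads you if the conclusion depends on what removed the protein, or on its survival elsewhere. Yours depends on neither. Whether Cre or the insertions emptied those neurons, specific staining should disappear, and whatever persists is suspect.

Use the next litters. Stain Cre;fl/fl and Cre;fl/+ sections on the same slide, image them with identical settings, and look for loss of signal in the cortical neurons.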